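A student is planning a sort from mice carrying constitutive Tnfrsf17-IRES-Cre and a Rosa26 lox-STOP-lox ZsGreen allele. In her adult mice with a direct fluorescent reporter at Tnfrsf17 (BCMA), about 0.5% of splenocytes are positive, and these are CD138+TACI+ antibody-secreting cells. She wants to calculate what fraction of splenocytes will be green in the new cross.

A cell is green if it or any ancestor recombined. Let e be the fraction descended from recombined embryonic cells, and a the fraction expressing Cre in adulthood. Assuming efficient adult recombination, the green fraction is approximately e + (1 − e)a. Her direct reporter measures only a, so answering 0.5% assumes e is zero. For any driver, test that assumption stage by stage, from oocyte through early post-implantation transcriptomes. Tnfrsf17 pulses in 4- to 8-cell embryos, so expect e near one and labeling throughout the animal. Transcript levels cannot fix e, so confirm it in the first litter.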